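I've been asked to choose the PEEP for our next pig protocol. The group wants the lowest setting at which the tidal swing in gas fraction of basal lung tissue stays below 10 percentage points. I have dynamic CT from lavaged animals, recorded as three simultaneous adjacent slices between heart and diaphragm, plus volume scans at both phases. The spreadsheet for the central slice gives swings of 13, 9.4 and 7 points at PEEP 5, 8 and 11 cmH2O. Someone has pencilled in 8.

That choice depends on 9.4 being the tissue's own swing, yet the scanner stayed still while the lung slid caudally. In this part of a pig, density climbs towards the hila by about 3 HU/mm, equivalent to losing 0.3 points of gas per millimetre. Inspiration therefore delivers less aerated tissue to the plane, whatever basal collapse might lead me to expect. The spreadsheet's swings are probably too small, and an underestimate could wrongly pass an upper limit.

I need to do six things before choosing.

1. I'll take the gradient from the three dynamic slices, since extra recruitment during a hold could distort it.
2. I'll mask large vessels and bronchi identically throughout.
3. I'll fit inspiratory mean density against position to get g, counting a cranial increase as positive.
4. I'll deformably register the expiratory volume to the inspiratory one, inspect the match, and extract the slice's mean caudal travel, d, for each PEEP. I'll also look at ventral-to-dorsal thirds, expecting most movement in the middle after lavage.
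5. I'll compute tissue change = observed change − g × d, using inspiration minus expiration. Each additional 10 HU of fall adds about one point of gas.
6. I'll compare tracked-tissue with fixed-plane changes in the volumes to see whether their difference supports my correction.

Suppose g is 3 HU/mm and d is 3.5 mm at PEEP 8. Then about −94 HU becomes −104.5 HU, a swing of roughly 10.5 points, and that setting fails. PEEP 11 would still pass with a similar adjustment.

Other groups' results on this gradient are mixed, and the formula hasn't been directly validated, so our own slopes and the last check must carry the decision. I won't confirm 8 until I have them, and I'll tell the group if the uncertainty straddles the limit.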